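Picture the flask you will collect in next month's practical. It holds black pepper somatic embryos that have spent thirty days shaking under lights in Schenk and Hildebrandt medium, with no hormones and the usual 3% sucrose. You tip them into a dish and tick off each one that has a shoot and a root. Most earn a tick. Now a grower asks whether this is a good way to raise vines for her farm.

A count of rooted plantlets hides root quality, and in black pepper that quality depends largely on the conversion sugar. Sucrose makes flimsy taproots, so she would lose roughly every second plant, even with a charcoal rooting step. Tell her to multiply on sucrose but convert on 3% glucose alone. The taproots then thicken and branch, and almost every plant should survive going straight into soil. The evidence covers few varieties, so she should try both sugars, three flasks each at least, and compare conversion multiplied by survival.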